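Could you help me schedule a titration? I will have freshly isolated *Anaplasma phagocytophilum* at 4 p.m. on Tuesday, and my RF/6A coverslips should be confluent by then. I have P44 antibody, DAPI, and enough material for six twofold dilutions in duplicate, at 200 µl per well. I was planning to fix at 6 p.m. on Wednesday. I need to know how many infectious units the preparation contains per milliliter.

The customary approach is to leave the cultures alone until fixation, but that lets the vacuoles you need to count escape. Release starts around 18 h, even though you may have heard 28–36 h. By your 26 h endpoint, many originals would be gone and small secondary vacuoles would have appeared, leaving your estimate about four times too low.

On Tuesday at 4 p.m., inoculate without delay, spin at 1,000 × g for 3 min, and incubate for an hour. Wash twice with warm buffer and add antibiotic-free medium.

**On Wednesday at 8 a.m., bring every well to 34 µg/ml (105 µM) chloramphenicol and leave it on.** This 16 h step matters most, because bacteria that cannot make protein stay inside their vacuoles.

Fix between 4 and 6 p.m. Choose wells with under 50 double-stained vacuoles per 40× field and average four fields. Multiply by the well-to-field area ratio and the fold dilution, then divide by 0.2 ml.

These times come from a single strain, so watch for clusters of one-bacterium vacuoles, which suggest a late or failed block.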